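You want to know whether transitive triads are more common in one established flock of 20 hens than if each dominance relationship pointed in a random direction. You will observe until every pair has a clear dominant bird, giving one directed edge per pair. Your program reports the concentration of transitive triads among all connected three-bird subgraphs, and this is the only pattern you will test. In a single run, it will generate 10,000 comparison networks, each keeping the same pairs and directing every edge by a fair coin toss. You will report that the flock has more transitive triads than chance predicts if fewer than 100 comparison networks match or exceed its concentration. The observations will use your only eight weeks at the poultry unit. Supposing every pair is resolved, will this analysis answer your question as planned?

With every pair resolved, 20 hens give me 190 edges and 1,140 trios, each either transitive or cyclic. A concentration can mislead when its denominator shifts between networks, but here every trio is connected, both in the flock and in every comparison. I am therefore simply comparing counts of transitive triads.

Do the coin tosses represent the chance I mean? They keep the pairs and randomise only direction, which is exactly my question. They also let each hen's number of subordinates vary. That matters, because in a complete network those numbers fix the transitive count, so preserving them would make every comparison tie with the flock. An excess won't tell me whether the order comes from differences in strength or from social experience, but I am not asking about its cause, or about other flocks.

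With only eight weeks available, I would hate to run a test that could not detect a real hierarchy. Six of the eight ways to direct a trio are transitive, so chance already gives 75 percent, or 855 triads. Two trios share at most one edge, and its direction does not alter either one's chance of being transitive, so their variances add. That gives 1,140 times 3/16, or a standard deviation of about 15 triads. My cutoff should fall around 78 or 79 percent, leaving plenty of room for even an imperfect pecking order to pass. Any subtler dependence among trios is handled by simulating whole networks.

The decision rule is a one-sided test at about the 1 percent level, with ties counted against me. One pattern and one run leave me no opportunity to pick a favourable result. Near the cutoff, the number of networks matching or exceeding the flock would vary by about ten between runs, which matters only for a borderline outcome.

I am confident that, with every pair resolved, this analysis answers my question about this flock. I will go ahead as planned.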